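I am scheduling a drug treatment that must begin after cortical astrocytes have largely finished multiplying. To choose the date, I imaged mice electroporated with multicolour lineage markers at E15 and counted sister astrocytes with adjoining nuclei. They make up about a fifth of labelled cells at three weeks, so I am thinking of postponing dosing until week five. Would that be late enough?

Sister astrocytes separate less as the cortex matures, and many apparently remain side by side long after dividing. Expect about a fifth of labelled cells in such doublets from P4 through P21, even though division has almost stopped by then. Waiting for them to disappear could delay your treatment needlessly.

Choose the date from Ki67 staining or an EdU pulse. For each mouse, calculate 100 × marker-positive labelled astrocytes / labelled astrocytes scored, and start dosing at the earliest age when this approaches zero. P21 will probably qualify, but confirm it in your own sections.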